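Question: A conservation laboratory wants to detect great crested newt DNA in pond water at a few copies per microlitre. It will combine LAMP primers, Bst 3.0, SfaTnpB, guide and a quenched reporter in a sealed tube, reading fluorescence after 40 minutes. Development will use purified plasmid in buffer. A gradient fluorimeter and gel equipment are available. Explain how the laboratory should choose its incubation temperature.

Model answer: Humic inhibitors are the familiar concern with ponds, but they cannot affect development on purified plasmid.

More relevant is that a single setting governs both making a product and detecting it. A catalytic detector needs little product, so the best compromise may lie where production looks poor. Here LAMP supplies amplicon, and each activated SfaTnpB cleaves many reporters. Choosing the brightest gel ladder would push the temperature too high and leave occupied ponds looking empty. Whether hot reactions fail through nuclease inactivation or surplus amplicon is unresolved.

For this pair, the optimum lies below both the normal LAMP range and the nuclease's stand-alone limit, since detection takes less DNA than a gel can show. The laboratory should run the complete mix at 42–54 °C in two-degree steps, comparing fluorescence from about 1,000 copies with no-template controls. It should then test whether primers or polymerase suppress cleavage triggered by heat-inactivated amplicon, and reduce them if so. Finally, it should repeat the cooler settings down to a few copies per microlitre, choose the most consistently sensitive with clean controls, probably near 48 °C, and confirm it against qPCR on pond extracts and related newts.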